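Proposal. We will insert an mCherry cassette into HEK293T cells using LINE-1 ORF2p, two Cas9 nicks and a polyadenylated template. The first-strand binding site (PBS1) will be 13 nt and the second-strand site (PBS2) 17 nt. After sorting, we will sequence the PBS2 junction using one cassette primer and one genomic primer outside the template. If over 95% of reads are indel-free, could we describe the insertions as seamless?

Review. Unintegrated copies are the customary objection, but your genomic primer takes care of them.

My concern is that one end is standing in for two that are made by different steps. Where an enzyme has a preferred landing place and extends poorly paired primers, the step nearest that place can go astray while the other stays accurate.

Here the attraction is the poly(A) tail, on which ORF2p probably begins some first strands. It then copies the stretch between the tail and PBS1 into the genome. Such alleles still express mCherry and can have perfect PBS2 junctions, so both of your checks would pass them and you would overstate precision.

You could conclude only that PBS2 is accurate. With these lengths, PBS1 may be about 50% clean alongside exactly that result. Sequence it separately, keeping insertions of tens of bases and deletions of 40–80 bp, and divide indel-free reads by all quality-passing reads. I would also lengthen both sites to about 30 nt. On limited evidence, that gives roughly 80% at similar efficiency, whereas 50 nt reduces efficiency. Then recheck both ends and report each figure.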